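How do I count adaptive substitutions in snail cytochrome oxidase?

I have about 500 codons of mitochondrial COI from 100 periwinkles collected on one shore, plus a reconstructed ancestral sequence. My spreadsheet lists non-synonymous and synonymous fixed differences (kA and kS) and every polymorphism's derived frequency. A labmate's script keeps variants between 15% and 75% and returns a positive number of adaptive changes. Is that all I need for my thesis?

Best answer: That number may be too large. COI doesn't recombine, so successful haplotypes fix their mildly bad mutations too. The script throws away the nearly fixed variants that would tell you so.

Make low, middle and high bins, cutting at 15% and 75%. In each, get R = non-synonymous count/(synonymous count + 1). Also average i × (number of variants seen in i snails) across each bin, counting zeros, to get WA (non-synonymous) and WS (synonymous). Bootstrap entire haplotypes for these:

D1 = R(low) − R(middle)
D2 = WA(middle) − WA(high)
D3 = 2WA(high) − WA(middle) − WS(high) × R(all)

Given your positive estimate, D1 clearly above zero points to hitchhiking. In that case, **recompute kA − kS × R using every unfixed variant at 15% or more.** The benefit is less certain if D3 is also large.

Keep your current window if D1 is roughly zero with D2 negative and D3 positive, which signals clonal interference. Regardless of D1, strongly negative D2 with D3 at or below zero suggests background selection, so consider asymptotic extrapolation.

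There are no calibrated thresholds, so put both windows in your thesis.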